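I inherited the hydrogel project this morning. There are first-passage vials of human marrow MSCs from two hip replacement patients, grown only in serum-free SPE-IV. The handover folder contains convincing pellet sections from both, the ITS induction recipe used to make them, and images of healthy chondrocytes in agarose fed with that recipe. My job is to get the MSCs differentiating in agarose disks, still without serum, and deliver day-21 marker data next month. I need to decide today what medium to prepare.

I'll put 5% SPE-IV into the induction medium and leave it in for all three weeks. Copying the recipe unchanged could leave these MSCs dying in the gel by day 10. Nothing in the folder tests that risk, since pellets and chondrocytes manage without help. The supplement should keep my cells alive and still let them convert. I won't gamble on ITS+, because the protective ingredient hasn't been identified. With only one laboratory's experience behind this dose, I'll also run live/dead staining on undigested day-10 disks grown with and without it.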